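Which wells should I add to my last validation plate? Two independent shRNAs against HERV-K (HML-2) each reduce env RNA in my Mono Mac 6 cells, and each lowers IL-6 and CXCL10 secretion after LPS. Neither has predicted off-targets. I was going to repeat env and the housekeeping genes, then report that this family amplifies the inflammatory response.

Add about five other endogenous retrovirus families that your cells express, including distant ones. Lacking expression data, start with HERV9NC, HERV4 and HERVK3. Limited evidence suggests that unmatched families can fall too, perhaps because interferon or NF-κB signaling to their promoters weakens. Both hairpins would share that effect, so their agreement cannot settle it. Use primers that exclude HML-2, include no-reverse-transcriptase wells, and compute 2^(−ΔΔCt) for each hairpin with and without LPS. Call a family unaffected only when its confidence interval excludes a meaningful decrease. If others drop, ascribe the cytokine change to a reduction across several families.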